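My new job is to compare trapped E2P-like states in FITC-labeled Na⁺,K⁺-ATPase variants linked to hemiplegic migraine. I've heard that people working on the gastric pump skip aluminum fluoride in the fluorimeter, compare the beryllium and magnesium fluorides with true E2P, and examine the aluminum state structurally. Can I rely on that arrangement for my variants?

Most people would start by reading all three analog traces as conformations. With the gastric pump, that yields a big, seemingly spurious aluminum drop beside other changes of around 8%. The workaround is serviceable there, but my pump may or may not need it. I'll add my aluminum mixture to native labeled membranes, denatured ones and free FITC at equal pH, then compare the native signal's dose dependence and timing with inhibition of p-nitrophenyl phosphate hydrolysis. Unless both controls stay level and the signal follows inhibition, I'll study the variants' aluminum state structurally.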